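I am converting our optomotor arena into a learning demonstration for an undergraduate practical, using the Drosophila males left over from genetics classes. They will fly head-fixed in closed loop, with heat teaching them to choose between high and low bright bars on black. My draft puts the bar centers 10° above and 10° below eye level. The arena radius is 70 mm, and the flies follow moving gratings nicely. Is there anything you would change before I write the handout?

Shift both bars upward so their average elevation is +10°. Their centers then lie at 0° and +20°, or 0 and 25.5 mm above the eye, using radius × tan(elevation). Level each head, since upward pitch subtracts from frontal retinal elevation.

On black, layouts centered at or below eye level can produce almost no memory despite good discrimination and heat avoidance. Following gratings does not validate the layout either.

This starting angle comes from females of one strain, so try neighboring elevations with your males and choose by heat-off preference, (safe time − punished time)/total time.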